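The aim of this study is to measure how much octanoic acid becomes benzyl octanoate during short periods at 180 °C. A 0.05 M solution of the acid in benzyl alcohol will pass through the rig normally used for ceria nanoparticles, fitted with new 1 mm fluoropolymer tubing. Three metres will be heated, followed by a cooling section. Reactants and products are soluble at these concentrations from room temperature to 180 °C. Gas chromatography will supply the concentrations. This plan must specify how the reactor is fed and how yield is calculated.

Most chemists would first pump the solution as a single stream, and that is the right choice here. The same choice fails when the rig makes ceria from cerium acetate in benzyl alcohol and oleylamine. That particle-forming mixture clogs the tubing when fed alone, and a second feed of water prevents the blockage even though it boils. In this esterification, everything remains in solution from the feed bottle to the receiver. There is no solid to accumulate, so the study will use ordinary single-phase flow.

1. We will calibrate the chromatograph with known concentrations of octanoic acid and benzyl octanoate, using an internal standard.
2. We will secure the outlet in a vented receiver behind a shield in the fume hood, fill the line with benzyl alcohol, and bring the heated section to 180 °C.
3. We will pump the solution at 0.1, 0.2, 0.5 and 1 mL/min. Dividing the heated volume of about 2.4 mL by each rate gives nominal heating times of about 24, 12, 4.7 and 2.4 minutes.
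4. After each change of rate, we will discard three full reactor volumes so that the samples represent the new setting.
5. We will collect three cooled samples at each rate, add the internal standard, and analyse them alongside unheated feed.
6. We will calculate yield by dividing the outlet ester concentration by the starting acid concentration. Conversion will be one minus the ratio of outlet acid to starting acid. Both will be expressed as percentages.

The report will plot mean yield and conversion against nominal heating time, with the individual values shown. Every run will use one pump and one feed bottle.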